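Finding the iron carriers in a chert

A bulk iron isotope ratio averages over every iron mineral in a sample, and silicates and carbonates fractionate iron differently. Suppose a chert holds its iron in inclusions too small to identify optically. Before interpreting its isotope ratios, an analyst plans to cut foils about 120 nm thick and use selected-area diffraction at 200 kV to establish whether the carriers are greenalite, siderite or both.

Index a pattern taken after the quartz spots have faded under the beam. The initial pattern can mix inclusion, host and double-diffraction spots, suggesting the wrong carrier and hence the wrong fractionation factor. In one chert, and possibly others, quartz reportedly ceases to interfere at 200 or 300 kV while both minerals continue diffracting.

Complete any quartz or iron valence measurements beforehand. Then find the dose on a dispensable grain showing quartz spots and known mineral spacings. Take timed patterns at fixed tilt and flux, repeating at gradually higher flux if necessary. The mineral's own reflections must persist as quartz becomes a halo. If they fade despite slight retilting, spacings shift or appear, or quartz remains, use low-dose nanobeam diffraction on grains spanning the foil instead.

Recognize suitably oriented greenalite by its 7.2 Å basal spacing and roughly 23 Å superlattice, both of which must survive the test. Add X-ray spectra from grains extending through a foil about 70 nm thick. Base the isotope interpretation on the carriers identified this way.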